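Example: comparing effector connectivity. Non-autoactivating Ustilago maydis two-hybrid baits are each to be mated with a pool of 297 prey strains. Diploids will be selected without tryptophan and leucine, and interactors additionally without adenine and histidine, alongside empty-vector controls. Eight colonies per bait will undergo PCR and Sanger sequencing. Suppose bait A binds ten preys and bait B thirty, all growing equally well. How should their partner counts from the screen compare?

Each selected colony normally carries one prey, so sequencing eight colonies amounts to eight draws from that bait's partners. If the preys are equally represented and grow equally well, these draws are uniform and effectively made with replacement. For a bait with n partners, the expected number of distinct preys recovered is n × [1 − (1 − 1/n)^8].

The concern is whether eight draws are too few to preserve the difference between the baits. Sampling would matter little if the number of colonies comfortably exceeded the number of partners, but here both baits have more partners than colonies sequenced. Bait A gives 10 × (1 − 0.9^8), or about 5.7 distinct preys. Bait B gives 30 × [1 − (29/30)^8], or about 7.1. The screen therefore recovers about 57% of A's partners but only 24% of B's. With each count varying by roughly one, ties and occasional reversals are expected. Empty-vector controls cannot reveal this loss, because the missing interactors grow normally and are simply never picked.

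The screen should thus report about six partners for A and seven for B, a ratio near 1.25 despite a true ratio of three. Neither count can exceed eight, so they are lower bounds and cannot reliably rank connectivity. Recovering about 95% of the partners would take roughly 30 colonies for A and 90 for B. A valid comparison requires sequencing until new preys stop appearing, deep sequencing prey inserts from the pooled selected colonies, or mating each bait against the 297 preys individually.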